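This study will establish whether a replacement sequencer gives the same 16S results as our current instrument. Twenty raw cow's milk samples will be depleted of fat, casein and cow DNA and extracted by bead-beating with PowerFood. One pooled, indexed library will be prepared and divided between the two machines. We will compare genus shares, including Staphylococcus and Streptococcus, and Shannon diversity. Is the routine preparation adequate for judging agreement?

The choice of lysis matters when profiles are meant to describe the milk itself. For that purpose, beads alone give lower shares of these two genera, and less diversity, than an extraction using enzymes, warming and briefer beating, even at similar amplicon yield. Experience differs across labs, so such work calls for checking the fuller extraction on local samples and a whole-cell mock community.

Here, both instruments will receive portions of one finished library. Whatever extraction does to the proportions, and by whatever mechanism, it is fixed before the pool is divided. It cannot create a difference between the machines.

Reads from both runs will pass through the same pipeline and be subsampled to equal depth. For each sample, we will calculate the between-instrument difference in every genus share and in Shannon diversity. We will report mean differences and limits of agreement against tolerances set before sequencing.

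We will keep the routine bead extraction, and accept the replacement sequencer if the paired differences fall within those tolerances.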